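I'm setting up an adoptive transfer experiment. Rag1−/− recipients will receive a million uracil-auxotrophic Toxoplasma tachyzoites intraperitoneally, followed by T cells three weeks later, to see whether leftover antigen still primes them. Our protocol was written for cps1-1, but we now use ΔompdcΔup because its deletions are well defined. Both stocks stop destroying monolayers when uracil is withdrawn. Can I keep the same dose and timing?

No, you should expect to lose the recipients by transfer day. ΔompdcΔup starts dividing at roughly one-thirtieth the uracil concentration cps1-1 requires, a difference that complete withdrawal hides. It can expand about tenfold in these mice while remaining auxotrophic.

Measure that difference in your own stocks first. Let freshly released, filtered, twice-washed parasites invade fibroblasts at multiplicity 0.1 for an hour without uracil. Rinse, then supply duplicate cultures with a twofold series spanning 0.25–512 µM, plus a zero control. Score parasites in 50 random vacuoles each at 32 hours, in three separate experiments. Plot the means. If the new strain rises above baseline at low micromolar uracil, or well before cps1-1, return to cps1-1.

The link to tissue uracil is unproven, so confirm your choice in Rag1−/− and wild-type mice for four weeks or longer, with humane endpoints. Include parasite and infected-cell counts through day 12, reculture with and without uracil, and serum IFN-γ, IL-12 and IL-10.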